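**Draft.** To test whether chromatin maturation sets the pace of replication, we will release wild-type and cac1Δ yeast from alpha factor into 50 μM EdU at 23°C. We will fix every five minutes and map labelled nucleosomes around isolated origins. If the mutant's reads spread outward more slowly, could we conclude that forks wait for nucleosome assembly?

**Comments.** Only labelled cells are observed, and labels can alter living structures. MitoTracker Red, for example, can make plant mitochondria look misleadingly long.

Here EdU could create the slowdown itself. For unknown reasons, this dose can activate the checkpoint and severely disturb S phase in cac1Δ, though wild type tolerates it. Without EdU, mutant timing is roughly normal, so your conclusion wouldn't follow. Revise as follows:

1. Grow both strains with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy.
2. Arrest for 90 minutes in heavy medium, then 60 in light.
3. Release into light medium without EdU.
4. Fix, digest with MNase and separate the DNA on CsCl gradients.
5. Compare spreading and nucleosome order in the replicated, heavy-light fractions.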